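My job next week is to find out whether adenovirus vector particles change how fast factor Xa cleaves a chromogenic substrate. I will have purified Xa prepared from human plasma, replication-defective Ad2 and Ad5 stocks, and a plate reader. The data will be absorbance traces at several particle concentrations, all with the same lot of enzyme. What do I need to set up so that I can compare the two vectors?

Factor X preparations from plasma can contain a little protease activity, ascribed to Xa, and they can disturb surface plasmon resonance measurements on some immobilized adenovirus types. Whether Xa causes that disturbance is uncertain. If I were measuring factor X affinities on a chip, I would compare a portion treated with the inhibitor GGACK against a mock-treated portion on each type.

Here, though, Xa activity is the very thing I have been asked to measure. GGACK would irreversibly shut down the enzyme and remove my signal. An ordinary enzyme assay is the right design, and it needs the following steps.

First, I will put both vectors into the same assay buffer, so that differences in storage ingredients cannot pass for an effect of the particles. I will then measure the particle concentrations.

Second, I will run Xa with substrate alone to find an enzyme concentration that gives an easily measured, linear rise in absorbance.

Third, I will mix that fixed amount of Xa with a dilution series of each vector in replicate wells. Volume, temperature, calcium and incubation time will be equal throughout.

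Fourth, I will include enzyme without particles as my reference, substrate alone as a blank, and particles with substrate but no enzyme. Those last wells will reveal any background contributed by the vector preparations.

Fifth, I will start the reactions with substrate and take the initial slope of each trace. After subtracting the matching background slope, I will divide each rate by the corrected rate for enzyme without particles.

Finally, I will repeat the assay with independent dilutions and plot relative rate against particle concentration for each vector, with its uncertainty. I will go ahead with active, uninhibited Xa.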